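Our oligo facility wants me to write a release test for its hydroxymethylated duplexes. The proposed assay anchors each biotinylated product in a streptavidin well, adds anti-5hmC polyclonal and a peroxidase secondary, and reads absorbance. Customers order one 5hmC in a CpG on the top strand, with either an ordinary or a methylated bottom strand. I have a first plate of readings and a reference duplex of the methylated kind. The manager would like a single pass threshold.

A single threshold assumes that one hmC always gives the same colour. I doubt I can assume that while the bottom strand is attached. Our products are hmC/C and hmC/mC, and an antibody can be nearly blind to the former while binding the latter well. Judged against our reference, perfectly good orders with ordinary bottom strands could fail.

A cross-reactivity well wouldn't warn me. Methylcytosine can be a poor target itself and still improve recognition of the hmC opposite. I need to change the bottom strand while holding the top one fixed.

I'll split one verified batch of biotinylated, single-CpG hmC strand and anneal portions to C, mC and hmC complements. Matching mC/mC and C/C duplexes will be the negatives. I'll use extra untagged complement throughout, because exposed single strands might light up a well whose duplexes bind nothing. One portion stays unannealed as my positive control.

Then I'll coat equal amounts, confirm comparable loading and titrate the primary antibody in the presence of nonspecific duplex. I'll stop development within the linear range and subtract the C/C absorbance. At each dilution, my key number is corrected hmC/C signal divided by corrected hmC/mC signal. A ratio near one below saturation supports a shared threshold for that sequence. A much smaller ratio, with mC/mC dark, means the bottom strand is affecting the reading. Pouring in more antibody is unlikely to cure that.

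In that case I'll test the top strand before annealing, or strip the complement with alkali and wash it away, and set the threshold from single-stranded references treated identically. The bottom strand will need its own check.

I shouldn't presume the outcome, as support for this effect comes from just one polyclonal in gel shifts. I'll run the panel on several of our sequences and again whenever the antibody lot changes.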